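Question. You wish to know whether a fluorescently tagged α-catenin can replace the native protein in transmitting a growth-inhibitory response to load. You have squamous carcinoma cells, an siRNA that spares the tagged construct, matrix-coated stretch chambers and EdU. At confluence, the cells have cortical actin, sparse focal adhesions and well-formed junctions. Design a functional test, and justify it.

Model answer. A rescue assay needs a response that can be lost and restored, and here the stimulus also reaches a pathway outside the one being repaired. If that pathway moves the measurement in the opposite direction, intact, depleted and rescued samples may be hard to tell apart.

Substrate stretch loads matrix adhesions and can activate focal adhesion kinase (FAK), however sparse they look. FAK's stimulation of growth probably obscures the junctions' inhibition. A useless construct could then pass as normal, simply because its cells resemble the controls. As this masking isn't found everywhere, it must be checked in the cells at hand.

The whole rescue should therefore be run with FAK inhibited. Treat control, knockdown and rescued monolayers with PF-573228, starting at 10 µM, from two hours before stretch onwards. Hold 20% stretch for eight hours, adding EdU for the final two, beside identically treated static chambers. Include a vehicle pair, and stain for basal FAK phospho-Tyr925 to test both activation and its suppression. Provided that stretch lowers labelling in inhibited controls and knockdown removes this response, the construct passes if it restores the decrease.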